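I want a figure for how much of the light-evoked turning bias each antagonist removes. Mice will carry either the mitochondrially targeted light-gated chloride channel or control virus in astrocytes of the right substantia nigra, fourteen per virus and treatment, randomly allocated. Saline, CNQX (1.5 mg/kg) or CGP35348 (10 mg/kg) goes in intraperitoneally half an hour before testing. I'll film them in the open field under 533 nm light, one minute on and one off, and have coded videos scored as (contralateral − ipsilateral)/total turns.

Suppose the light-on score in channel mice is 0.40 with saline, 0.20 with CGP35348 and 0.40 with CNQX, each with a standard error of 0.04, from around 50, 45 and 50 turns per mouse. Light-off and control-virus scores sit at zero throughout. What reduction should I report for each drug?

Report a 50% reduction for CGP35348 and no detectable reduction (0%) for CNQX at these doses. Approximate 95% confidence intervals are 28% to 72% and −28% to 28%, respectively, so a modest CNQX effect remains possible.

Because light-off and control-virus scores are zero, the whole saline score of 0.40 is evoked bias. The reductions are therefore 1 − 0.20/0.40 and 1 − 0.40/0.40, with propagated standard errors of about 11 and 14 percentage points.

Sedation is an unconvincing explanation for the CGP35348 effect, since total turns fell only 10% and the score already divides by that total. The mice kept turning, but their contralateral share fell from 70% to 60%.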